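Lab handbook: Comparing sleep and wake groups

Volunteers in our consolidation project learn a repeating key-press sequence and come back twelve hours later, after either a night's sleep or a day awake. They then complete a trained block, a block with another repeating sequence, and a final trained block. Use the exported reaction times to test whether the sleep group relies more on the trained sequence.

1. Plot median correct reaction time per repetition. Adjustment starts within two or three repetitions of each switch, so block averages can understate disruption from both sides.
2. Compare groups on initial cost: the first two new-sequence repetitions minus the last two trained ones before them, omitting unpredictable opening trials. Otherwise, faster adaptation could resemble poorer retention.
3. Score adaptation (early minus late new-sequence times, less the preceding block's drift) and recovery separately, because either could differ between groups.
4. Keep whole-block scores too, preferring them if the new-sequence curve is flat, because these windows are noisy and unvalidated.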